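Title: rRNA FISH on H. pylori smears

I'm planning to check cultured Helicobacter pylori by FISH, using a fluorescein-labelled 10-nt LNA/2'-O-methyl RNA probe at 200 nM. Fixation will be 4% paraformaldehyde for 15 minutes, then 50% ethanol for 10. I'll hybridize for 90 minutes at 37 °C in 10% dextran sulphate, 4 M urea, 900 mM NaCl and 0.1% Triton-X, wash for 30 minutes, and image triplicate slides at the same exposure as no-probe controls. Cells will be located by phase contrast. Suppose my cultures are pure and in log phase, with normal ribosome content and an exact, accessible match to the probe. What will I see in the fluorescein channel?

Your signal depends first on whether such a short probe stays bound in 4 M urea at 37 °C. Urea might seem a doubtful replacement for formamide, but both act by destabilizing base pairing. As a rough estimate, 4 M urea lowers the melting temperature by 10 °C, less than 50% formamide would. An LNA/2'-O-methyl 10-mer binds RNA far more tightly than its DNA equivalent, and 900 mM salt and dextran sulphate favour binding further. To leave the cells dark, urea would have to bring the melting temperature down to about 37 °C, which would probably take tens of degrees. With an accessible target and thousands of ribosomes per cell, that failure is unlikely.

The other question is what your no-probe slides cancel. They share the fixation, autofluorescence and exposure, but cannot reveal probe that sticks nonspecifically. To account for the signal, that sticking would have to rival binding to abundant rRNA, which is unlikely at 200 nM with detergent and a 30-minute wash. A scrambled probe would be needed only if you wanted to demonstrate sequence specificity as well.

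You should see clear green fluorescence filling the curved or spiral rods, coinciding with nearly all the cells located by phase contrast, with some variation in brightness. The no-probe cells should be dark or only faintly autofluorescent at the same exposure. Use a neutral to slightly alkaline mountant to keep the fluorescein bright, and the protocol should work as planned.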